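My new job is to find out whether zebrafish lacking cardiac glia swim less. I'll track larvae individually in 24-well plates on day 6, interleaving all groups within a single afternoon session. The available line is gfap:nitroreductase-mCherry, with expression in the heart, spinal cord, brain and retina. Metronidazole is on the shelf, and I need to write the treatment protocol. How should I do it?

Activity varies with time of day, but interleaving the groups takes care of that.

More awkward is that my tool can also destroy part of the machinery behind my readout. A trigger supplied to the whole animal acts on every sensitive population, and their effects become inseparable. Soaking these larvae would hit spinal and brain glia, so I could mistake a motor injury for a cardiac limit on swimming.

Could delivery make the distinction that the promoter can't? Caudal vein injection can remove the heart's expressing cells while leaving retinal signal detectably no different, probably because the heart takes the first pass. I therefore shouldn't reject it because the body-wide average is low, or because the drug is capable of entering the nervous system.

I'll inject drug or vehicle between days 3 and 5, choose the smallest exposure that depletes the heart, and image heart and retina after tracking. If both dim, I'll lower the dose. An intact retina can't vouch for motor circuits, so I'll also examine spinal cord and brain before attributing any sluggishness to the heart.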